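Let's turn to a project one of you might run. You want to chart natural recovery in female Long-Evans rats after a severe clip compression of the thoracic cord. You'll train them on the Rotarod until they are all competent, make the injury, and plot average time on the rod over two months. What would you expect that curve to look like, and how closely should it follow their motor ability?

A specialist would notice that this test needs a badly injured animal to cooperate. Among male Wistar rats with severe thoracic contusion, a third to a half can stop grasping the rod. Don't expect that figure automatically with another sex, strain and injury. Treat it as a risk to check.

Your curve will probably drop and then partly recover. If nearly everyone attempts, read it as usual. But if a fraction p declines regardless of ability, its expected height is multiplied by one minus p. And if the non-graspers are simply the most disabled, their zeros belong there, and removing them makes recovery look too good.

So define an attempt as a forepaw grasp, and fix your retries and analysis rule beforehand. Have grasps scored blind from video, apart from latency. Report weekly non-attempts, and draw the curve with and without them. Do non-graspers succeed on retry, or match the rats that stay on in locomotor score, weight, pain and grip? Then try treating persistent non-attempts as missing. Otherwise, lead with the curve that includes their zeros.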